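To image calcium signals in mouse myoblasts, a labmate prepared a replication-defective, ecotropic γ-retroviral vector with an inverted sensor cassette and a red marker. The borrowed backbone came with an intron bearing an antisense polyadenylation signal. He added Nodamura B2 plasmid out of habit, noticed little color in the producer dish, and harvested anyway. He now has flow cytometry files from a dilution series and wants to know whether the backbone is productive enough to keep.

A quick verdict would blame the backbone for any shortfall and treat the pale dish as poor transfection. Both readings could be wrong. The insert stops the cassette's transcript early, which keeps producers dark and prevents double-stranded RNA. B2 is useful against the response to that RNA, and in its absence can reduce titer. His files may therefore understate what the backbone can deliver.

Before judging it, he should confirm the design. The intron must follow the genome's direction and sit 10–30 nucleotides downstream of the inverted promoter's transcription start. Its signal must be trimmed so that genomic RNA is not terminated. Ideally, the packaging signal has no flanking splice sites.

Next comes the essential correction, which is to remake the stock from transfer, packaging and envelope plasmids with B2 withheld. He should again see almost no red in the producers. The myoblasts will still express the cassette because splicing removes the insert ahead of packaging.

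From a dilution that turns fewer than 20% of the myoblasts red, he should take the red fraction, multiply by the number of cells plated and divide by the milliliters of supernatant used. That is his titer in TU/mL. Red cells as bright as those from an insert-free counterpart indicate that splicing is efficient.

How much B2 costs him is uncertain, since the effect is little studied and interference with packaging is only a proposed explanation. Three or more side-by-side pairs, with empty plasmid replacing B2, will let him estimate it. Other additives should be assessed one at a time.

If the new stock is still weak, he should investigate missplicing from competing sites. Switching to VSV-G is no assured cure, because it allows insert-free progeny to transduce the producers and may bring the double-stranded RNA back.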